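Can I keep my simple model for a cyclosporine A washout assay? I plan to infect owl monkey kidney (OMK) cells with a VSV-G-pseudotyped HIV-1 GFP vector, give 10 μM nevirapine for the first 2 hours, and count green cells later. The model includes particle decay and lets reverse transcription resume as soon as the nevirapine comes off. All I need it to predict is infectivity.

Keep the model as it is. The time to distrust an immediate restart is after a 4-hour pulse of 10 μM nevirapine. In 293T cells, that treatment leaves cDNA synthesis suppressed after the medium change, and a model like yours predicts too much recovery even with decay included. Your pulse lasts 2 hours, though, and you are predicting OMK infectivity, which is a job this model does satisfactorily. Go ahead with the immediate restart and the decay term, and compare the predictions with your green cell counts as usual.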